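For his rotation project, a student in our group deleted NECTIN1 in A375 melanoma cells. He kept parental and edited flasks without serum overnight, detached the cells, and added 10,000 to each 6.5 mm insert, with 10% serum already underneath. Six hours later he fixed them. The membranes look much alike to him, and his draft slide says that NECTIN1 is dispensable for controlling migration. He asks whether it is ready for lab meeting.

The slide claims more than this assay can show. Detachment broke the contacts through which NECTIN1 would act, and the gradient began before they could recover. The cells were also too thinly spread to find many neighbours. Either condition alone can make parental cells migrate about as much as knockouts, so he must correct both.

For the repeat, he should put 40,000 washed cells on each 8 µm pore insert and starve them there for 12 hours. Both compartments need medium free of serum, insulin and IGF1, with 150 µL above and 600 µL below. Only then should he shift the inserts into 10% serum for six hours, leaving the upper medium alone. The readout is the edited count divided by the parental count from the same experiment.

Spare inserts fixed at the shift will show whether cells crossed early and whether α-catenin lines the parental cell borders. If it does not, he should adjust density and settling time before interpreting anything. For now, the slide should say that the question remains open.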